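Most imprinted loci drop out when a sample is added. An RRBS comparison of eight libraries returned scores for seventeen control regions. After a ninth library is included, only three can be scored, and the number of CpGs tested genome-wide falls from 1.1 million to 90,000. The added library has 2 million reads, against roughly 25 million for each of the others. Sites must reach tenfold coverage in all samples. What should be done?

Drop the ninth library from the main comparison, and resequence it if the sample matters. Requiring tenfold coverage in every sample lets the weakest library decide which sites survive, and this one has less than a tenth of the reads of the others. The original eight are unaffected, and their analysis stands.

I would proceed in this order:

1. Restore the eight-library analysis and record the exclusion under a rule independent of the methylation results, such as a minimum number of CpGs covered tenfold. Check that each group still has enough replicates, preferably at least three.

2. Find out why the ninth is shallow. Compare its mapping rate, adapter content, insert sizes, conversion rate and fraction of reads starting at MspI sites with the others. If these look normal, it was probably underrepresented in the pool. Ignore ordinary duplication warnings, since RRBS reads naturally share start positions.

3. If the library is sound, requantify it by qPCR, obtain another 20 to 25 million reads and merge the runs. If it is mostly adapter dimer or covers very few distinct fragments, clean it up or remake it, respectively.

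4. If resequencing is impossible and the sample is essential, require tenfold coverage in a minimum number of samples per group, for example three, and treat the rest as missing. In methylKit, this is the min.per.group argument to unite. Alternatively, use a lower threshold with a count-based model such as DSS, which accounts for the uncertainty at low depth.

5. For the control regions, you can also sum methylated and total counts across CpGs within each sample before filtering. This may rescue the ninth sample at several loci, but compare the same CpGs across samples, and remember that several CpGs on one read still represent one molecule.

If you retain the sample, show results with and without it. Do not downsample the other eight to match, as that would discard most of your good data.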